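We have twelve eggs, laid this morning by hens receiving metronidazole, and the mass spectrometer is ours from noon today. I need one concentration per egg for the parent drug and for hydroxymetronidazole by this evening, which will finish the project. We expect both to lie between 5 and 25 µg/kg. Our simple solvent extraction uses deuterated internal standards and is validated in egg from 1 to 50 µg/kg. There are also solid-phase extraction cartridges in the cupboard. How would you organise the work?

Extract and measure the eggs today with your ordinary solvent method, calibrating for the concentrations you already expect.

A different plan is needed when eggs wait in a refrigerator. Over a month at 4 °C, metronidazole can fall to around two fifths of its starting level and hydroxymetronidazole to around a quarter, although those figures are only loosely established. A delay therefore calls for immediate freezing at −20 °C, or for a method sensitive enough to measure what remains. Your eggs are being laid and analysed on the same day, so there is no such storage loss to allow for.

1. Label the eggs and homogenise each one separately, since you want individual results.

2. Weigh out the test portions that your procedure specifies, add the deuterated standards and extract as usual. Leave the cartridges in the cupboard. Your lowest expected concentration is five times the bottom of the validated range, so further concentration is unnecessary.

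3. Prepare standards for both compounds in blank egg matrix. Levels of 1, 2.5, 5, 10, 25 and 50 µg/kg stay within the validated range and extend beyond both ends of your expected results.

4. Take a blank egg and a freshly spiked control through the same extraction. These check contamination and the performance of today's analysis.

5. Run the batch and apply your normal criteria for calibration, retention time, ion ratios and recovery. If an egg exceeds the top standard, repeat it using your validated dilution procedure.

6. Calculate each concentration from the ratio of analyte to internal standard response, using the calibration curve. Report the values as measured, noting the holding temperature and that analysis took place on the day of lay.

You do not need a stability experiment or extra low standards to finish this job.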